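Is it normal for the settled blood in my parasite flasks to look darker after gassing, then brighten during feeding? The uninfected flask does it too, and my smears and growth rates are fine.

Yes, that's normal. You're seeing hemoglobin give up and take back oxygen. The usual culture gas contains only about 1 to 5% oxygen, so the red cells partly deoxygenate and turn a dark burgundy. When you open the flask and add fresh medium, they meet room air at 21% oxygen and go cherry red again. The settled layer also looks darker simply because the cells are packed together.

Your uninfected flask doing the same thing shows that the change doesn't depend on the parasites, and with good smears and growth there's no reason to alter your gassing or feeding.

The color changes worth a second look are blood that stays chocolate brown after mixing in air, clear red medium from hemolysis, or medium that turns cloudy or yellows unusually fast. A heavily parasitized culture can also look darker than its uninfected partner, which is a useful cue to smear and split it. Otherwise, carry on as you are.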